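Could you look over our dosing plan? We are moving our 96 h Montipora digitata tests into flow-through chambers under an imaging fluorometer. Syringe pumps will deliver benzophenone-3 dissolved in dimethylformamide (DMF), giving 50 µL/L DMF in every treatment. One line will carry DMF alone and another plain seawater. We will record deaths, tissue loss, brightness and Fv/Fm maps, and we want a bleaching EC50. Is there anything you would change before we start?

Each treatment reading will come from a coral exposed to two chemicals, with the pumps continually replacing both. Even below the customary 100 µL/L limit, DMF can make this species eject its mesenterial filaments, or digestive threads. Your four endpoints can show no effect at about fifteen times that limit, so matching controls could conceal stress.

1. Replace the DMF stock. Stir excess compound in seawater, in glass, for at least 48 h at test temperature.
2. Let it settle for at least an hour, then collect the central 80% with a glass pipette, avoiding particles.
3. Feed the chambers with seawater dilutions of this stock, allowing for much larger pumping volumes.
4. Analyse the chamber water, and report mean measured concentrations if they fall outside 80–120% of nominal.

If DMF must stay, aim for about 6 µL/L or less, equal across treatments. Keep both controls, and score filament ejection and deep polyp retraction under a stereomicroscope. If either is commoner with DMF, lower the solvent and regard the EC50 as potentially confounded. The evidence covers one clone, and no safe dose is established.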